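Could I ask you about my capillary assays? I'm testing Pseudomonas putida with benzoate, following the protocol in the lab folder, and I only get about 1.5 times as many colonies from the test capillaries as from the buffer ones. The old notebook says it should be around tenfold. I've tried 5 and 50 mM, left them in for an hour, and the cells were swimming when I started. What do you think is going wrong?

My best bet is that the cells aren't induced. Benzoate chemotaxis in P. putida is inducible, so cells grown on LB, glucose or succinate can swim well and barely respond. Check what the notebook's author grew them on, and that you have the same strain. Try minimal medium with 5 mM benzoate as the sole carbon source, harvesting at an OD600 of about 0.3 to 0.5. Your concentrations should give a response, so I wouldn't go higher.

Next most likely, they stop swimming during the hour. Dense suspensions run out of oxygen quickly, and rough washing shears flagella. Spin gently, resuspend by swirling in aerated chemotaxis buffer to an OD600 of about 0.05 to 0.1, and try 30 minutes. Wash twice, because leftover benzoate flattens the gradient, and look at cells from the chamber at the end.

The other candidate is a high background squashing the ratio. Compare your raw buffer counts with the notebook's. If yours are much higher, rinse the outside of each capillary before emptying it, check the seals, and keep the chambers still at a steady temperature. Also make up sodium benzoate in the same buffer as the cells and check that it is near pH 7.

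To separate these in one experiment, test cells from your usual medium alongside benzoate-grown cells, each against buffer, 5 mM benzoate and 0.2% Casamino Acids, in triplicate. Plate two dilutions so that crowded plates don't hide a difference. If only the benzoate-grown cells respond to benzoate, it was induction. If Casamino Acids fail too, the trouble is motility or handling.

If Casamino Acids work but benzoate still doesn't, make a fresh solution, go back to the frozen stock, and pick cells from the outer edge of a soft agar swim plate containing benzoate.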